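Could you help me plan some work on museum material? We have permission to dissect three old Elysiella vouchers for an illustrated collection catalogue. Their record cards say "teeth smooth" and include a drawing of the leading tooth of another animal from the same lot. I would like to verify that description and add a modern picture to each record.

Teeth form in the ascending limb, work at the active position and retire into the descending limb. In Elysia, retired teeth can show denticles when the active tooth doesn't, so one drawing leaves your cards unconfirmed. Evidence is sparse, so check each voucher.

Examine every accessible, fully formed tooth in both limbs by scanning electron microscopy, tilting before accepting smoothness. Record each by position as smooth, denticulate or unscorable, and give denticulate counts out of scorable teeth per limb. Where states coexist, picture both and note that this character alone cannot identify the species.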